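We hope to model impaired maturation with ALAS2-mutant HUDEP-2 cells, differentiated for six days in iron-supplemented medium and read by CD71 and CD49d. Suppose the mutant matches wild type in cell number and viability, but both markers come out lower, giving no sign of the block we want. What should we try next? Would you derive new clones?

Most people would suspect that the immature cells had died, but matching counts and viability argue against that. I would look instead at how both readouts depend on the same altered cells behaving normally. If that premise fails, they can fail in unison. Two Giardia genotyping assays can likewise overlook the same co-infecting parasite type, probably through a shared amplification preference.

Limited evidence shows that these heme-deficient, iron-loaded cells can lose both markers while remaining less mature, perhaps because of the iron. You might discard a working model.

Keep the clones, and don't take CD49d as a second opinion on stage. Have May-Grünwald-Giemsa cytospins scored blind for size and nuclear condensation, and let those determine the ranking. Then repeat differentiation with 1 mM 5-aminolevulinic acid, which should raise heme and mature forms if the block is heme-dependent. For later assays, replace marker sorting with wild type harvested early enough to look no more mature, around day 4.5.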